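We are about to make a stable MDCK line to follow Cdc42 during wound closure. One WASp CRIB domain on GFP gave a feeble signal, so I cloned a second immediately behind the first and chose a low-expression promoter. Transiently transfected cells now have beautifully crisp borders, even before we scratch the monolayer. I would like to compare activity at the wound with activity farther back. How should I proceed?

Hold off on the stable line, because those borders may not represent active Cdc42. Two adjacent WASp CRIBs can send a probe to the resting plasma membrane, and a weak promoter does not cure this. The evidence is qualitative and limited to one construct in HeLa cells, so test directly in MDCK.

1. Move GFP between the two CRIBs, and separately fuse one CRIB to dimericTomato. These layouts partly avoid prelocalization while relocating better than your original probe.
2. View both and the original in unwounded cells, with free fluorescent protein for comparison. Set aside designs that strongly outline the cells.
3. In dim cells, bring the ITSN1 catalytic region to the membrane using rapamycin and film for about five minutes.
4. Score cytosolic loss as 100 × (1 − after/before), subtracting background first. As a rough guide, expect a fifth to leave with the sandwich and nearly a third with the dimer.
5. Verify membrane enrichment against a membrane marker, and test Rac and Rho activators.

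I would start with the dimer. However, it can bind overexpressed active Rac1, so include an N-WASP CRIB sandwich if excluding Rac at the wound is crucial.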